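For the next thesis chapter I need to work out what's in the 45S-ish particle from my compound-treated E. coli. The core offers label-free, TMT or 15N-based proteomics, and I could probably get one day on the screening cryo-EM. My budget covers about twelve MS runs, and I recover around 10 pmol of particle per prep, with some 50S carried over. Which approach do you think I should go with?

I'd use 15N, spiking each sample with labelled mature 70S ribosomes. Your main question is which ribosomal proteins are underrepresented, and an internal standard measures partial occupancy well without TMT's ratio compression. Only the reference culture needs labelling, in M9 with 1 g/l 15N ammonium chloride, so your treatment stays unchanged.

Spend nine runs on three biological replicates each of the 45S, the neighbouring treated 50S, and the 45S region of untreated gradients, which shows what sediments there anyway. Use one on a 1:1 mix of light and heavy 70S, run first to check labelling and analysis, and keep two spare. About 2 to 3 pmol of particle, roughly 1 µg of protein, with equimolar reference should suffice, but confirm with the core. Mix before precipitation or digestion, and normalize to the median of early binders such as uL3, uL4, bL20 and uL24.

The carryover is your main limitation, because with 20% mature 50S, an absent protein reads as 20% occupied. Take narrow fractions from the lighter side of the peak and estimate contamination from the trace. I'd skip a second gradient, which could cost most of your material. Ask for a search against the whole E. coli proteome too, since assembly factors will mostly lack heavy partners and need comparing by their light intensities.

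Take the cryo-EM day once you have the first MS results. Reserve 2 to 3 pmol, remove the sucrose, and try 3 µl at around 100 nM on grids with thin continuous carbon. Classification may separate out the 50S and reveal a missing central protuberance, though I wouldn't make the chapter depend on it. Save a little RNA as well, since unprocessed 23S ends support a precursor over a damaged subunit.

Label-free is the better choice if finding bound factors is your priority, while TMT wins if you expand to many doses or time points.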